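Molecular dating aims to tell when a group of species arose, using DNA differences and a fossil of known age. Resampling the aligned sequences often gives a narrow interval. Yet with one distant fossil, different alignment or filtering can move the date far outside it, probably by altering relative branch lengths.

The general difficulty is that material must be prepared before it is measured, and repeats made after the preparation cannot reveal its effect.

**Worked case**

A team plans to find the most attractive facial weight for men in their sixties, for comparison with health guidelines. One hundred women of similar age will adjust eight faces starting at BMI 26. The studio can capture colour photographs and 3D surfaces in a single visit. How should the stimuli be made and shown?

An absolute value is wanted, and it will pass through a preparation step with several defensible versions. Choosing just one removes that uncertainty from the interval while leaving it in the answer. Turning a man into a stimulus is the counterpart of aligning sequences, and adding raters is the counterpart of resampling. The optimum could thus seem securely inside a guideline range when another depiction would put it outside.

In young men's faces, format matters much more than who rates them or whose faces form the transform. Two-view 3D models are set about 1.4 BMI units above frontal photographs, abolishing the apparent preference for slimming from 22. With the cause unknown, that figure cannot serve as a correction for older, heavier men.

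The team should build both formats from the same men, with identical ±4-unit ranges, and have every woman adjust frontal photographs and front-plus-half-profile models in randomized blocks. It should report the mean paired difference and compare each optimum with the guidelines separately.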